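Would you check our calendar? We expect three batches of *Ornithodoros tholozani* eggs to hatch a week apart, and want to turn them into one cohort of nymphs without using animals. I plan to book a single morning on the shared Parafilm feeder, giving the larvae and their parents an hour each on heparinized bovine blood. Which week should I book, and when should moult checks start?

Both dates assume that offspring can eat the way their parents do. When a meal sits behind a barrier, very small animals may get nothing, and a timetable counted from the day that food was offered then means little. Your larvae would be likely to leave the Parafilm unfed. You could spend weeks checking for moults and mistake a missed meal for slow development.

These larvae don't readily feed through membranes, probably because they're too small, but they survive and engorge if immersed in blood overnight. Keep the feeder for the parents, and book a 35°C water bath for an evening about 30 days after the first hatch. Your batches will then be 30, 23 and 16 days old, all within the working range of 14–32 days. Rehearse beforehand with a few of the oldest once they reach two weeks.

Put five larvae in each tube with 100 µL of heparinized bovine blood no more than a week old. Reserve the next morning for washing them three times in phosphate-buffered saline, drying them and housing them individually. Date your moult checks from that morning, for engorged larvae only.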